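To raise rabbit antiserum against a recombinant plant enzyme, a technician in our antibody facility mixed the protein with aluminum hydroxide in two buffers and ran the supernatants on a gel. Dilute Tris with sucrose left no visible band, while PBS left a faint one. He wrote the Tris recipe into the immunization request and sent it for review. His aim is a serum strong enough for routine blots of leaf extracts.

Picking the clearest supernatant is customary, but binding does not rank potency, and nearly salt-free alum can elicit little antibody despite complete uptake. He should start with 5 mM Tris, 2% sucrose and 140 mM NaCl at pH 8, calculated after adding the adjuvant, and confirm that the enzyme remains intact and mostly bound. PBS also remains a candidate, since leaving a quarter unbound is tolerable. The evidence for salt is sparse and comes from mice, so he should compare buffers in rabbits at matched antigen and aluminum doses and keep whichever gives the strongest serum.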